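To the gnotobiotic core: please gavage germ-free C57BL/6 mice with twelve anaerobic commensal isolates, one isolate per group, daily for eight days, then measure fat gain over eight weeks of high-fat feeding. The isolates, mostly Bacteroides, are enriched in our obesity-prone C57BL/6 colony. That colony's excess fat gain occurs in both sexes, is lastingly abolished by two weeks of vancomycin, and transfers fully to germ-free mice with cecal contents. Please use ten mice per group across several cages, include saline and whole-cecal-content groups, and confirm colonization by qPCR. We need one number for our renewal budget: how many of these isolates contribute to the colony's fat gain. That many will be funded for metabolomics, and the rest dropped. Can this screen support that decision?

Thank you for the detailed request. Full transfer with cecal contents gives good reason to look for microbial causes, and your replication across cages and qPCR cover cage effects and failed colonization. Since both sexes are affected, recipient sex should not hide the phenotype.

If an isolate drives your colony's fat gain, you would hope to see its recipients outgain the saline group. However, an irrelevant isolate could do that too. Saline recipients remain germ-free, and colonization itself can increase energy harvest and fat storage. Bacteroides, as capable polysaccharide fermenters, could well do so whether they came from an obese colony or a lean one. The whole-cecal group shows that transfer works, but cannot separate this general effect from your colony's excess. Conversely, a true contributor that needs partners could do nothing alone and be dropped.

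Enrichment does not settle the matter, because organisms can flourish alongside a cause without being one. The vancomycin result is more informative, since it suggests that something necessary is lastingly lost. Vancomycin chiefly targets Gram-positive bacteria, so your Bacteroides may remain abundant in mice that no longer gain excess fat. Oral dosing can reach gut concentrations that suppress Bacteroides too, so I would not exclude them on taxonomy. Still, nothing you describe shows that these isolates disappear with the phenotype. The screen could thus return several convincing positives while the responsible organism is not even in the panel.

Your vancomycin-cured mice offer a better background, because they carry a community but lack the excess gain. An isolate that restores the gain there has done more than end the germ-free state, and has at least some of its usual partners available.

As written, then, the screen cannot supply your budget number. I propose an add-back experiment instead. First, use your qPCR assays to compare untreated mice with cured mice after washout, and take forward the isolates that stay depleted. Then give germ-free recipients cured cecal contents with or without each of those isolates, keeping untreated cecal contents as the positive control. Budget metabolomics for those that restore fat gain above the cured community alone, and describe that count in the renewal as the contributors demonstrated so far.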